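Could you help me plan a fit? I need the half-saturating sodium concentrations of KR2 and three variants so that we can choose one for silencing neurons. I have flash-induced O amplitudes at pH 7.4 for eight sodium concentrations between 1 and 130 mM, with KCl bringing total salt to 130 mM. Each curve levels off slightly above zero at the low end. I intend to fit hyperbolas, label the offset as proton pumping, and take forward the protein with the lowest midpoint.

Repeat the series with N-methyl-D-glucamine (NMG) chloride as the balancing salt before ranking anything. KR2 transports potassium weakly, and your design supplies the most potassium where sodium is scarcest. Its O signal could create the offset and distort the midpoints, perhaps differently for each variant.

1. For each protein, compare 1 mM sodium plus 129 mM NMG with 1 mM sodium plus 129 mM potassium at identical pH and ionic strength. Treat extra O in the latter as potassium's contribution.
2. Fit the NMG series to A = A₀ + Amax[Na⁺]/(K + [Na⁺]), where K is an apparent spectral midpoint.
3. Drop the proton label. Neither an offset nor absent O identifies proton transport, and O can change without pumping changing.
4. Make the final choice by whole-cell voltage clamp, varying pipette sodium against NMG. Compare stationary currents at neuronal sodium levels, then add potassium back, since neurons contain plenty.

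Reports on potassium are inconsistent, and variants may differ from wild type. Verify the effect in each by titrating potassium while holding sodium constant.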